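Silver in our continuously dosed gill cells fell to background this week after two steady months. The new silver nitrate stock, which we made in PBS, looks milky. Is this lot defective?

The lot is almost certainly fine, and the PBS is the problem. It contains about 140 mM chloride, which precipitates silver as white silver chloride. That explains the milkiness, and once the solid settled or was filtered out, very little silver would have reached your cells.

You can confirm this in minutes by dissolving a little of the same powder in ultrapure water. It should stay clear, then turn cloudy when you add PBS to a portion. Only suspect the lot if it clouds in pure water in a clean tube.

To get the experiment running again:

1. Send the milky stock, and any medium made from it, to silver waste. Warming or filtering will not rescue it.
2. Make a new stock in ultrapure water. For 10 mM, dissolve 17 mg in 10 mL and store it in the dark. Make intermediate dilutions in water too.
3. Add it to the medium just before use, mixing quickly, at your previous final concentration. Trace silver can stay dissolved in medium as chloride and protein complexes, although a concentrated stock cannot.
4. Replace any reservoirs or tubing that held the suspension, since deposits can release silver later.
5. Measure silver in the stock and dosed medium, then check that cellular levels recover. If the medium is on target but the cells stay at background, check the digestion with a silver spike.

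Treat the time since the stock change as an interruption in exposure, and flag those samples. If uninterrupted dosing is essential, restart from cells frozen before the switch, if you have them. Otherwise, resume the usual dose and wait for two successive harvests to match the old plateau before collecting endpoints.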